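A milk microbiologist would naturally assume that ethanol preservation rules out digesting away host DNA, since damaged bacteria should lose theirs too. Yet enough bacterial DNA can remain for sensitive sequencing, for unknown reasons, and skipping the digestion buries rare organisms.

Similarly, antibodies against the sugar-bearing lipid 9-O-acetyl-GD3 seem pointless on protein blots, but reveal bands in certain leukaemia extracts, probably because similar sugars on proteins withstand the procedure. Both expectations underestimate what processing leaves behind.

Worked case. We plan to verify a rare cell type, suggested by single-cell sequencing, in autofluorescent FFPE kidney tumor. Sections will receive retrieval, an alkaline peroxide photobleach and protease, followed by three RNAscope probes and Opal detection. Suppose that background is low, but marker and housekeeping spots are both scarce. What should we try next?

This sequence also avoids an encounter presumed destructive, that between probes and bleach. Amplification trees resemble the bacterial DNA and the sugars in remaining detectable, though no common chemistry is implied. Avoidance is again costly: bleaching before hybridization impairs staining, probably by degrading RNA, so a real cell type could be dismissed.

Repeat on new sections, postponing the bleach until AMP1–3 are complete but no HRP reagent or fluorophore has been applied. Illuminate for 30 minutes in fresh PBS with 4.5% hydrogen peroxide and 24 mM NaOH, then wash thoroughly. Full recovery is unproven, so compare housekeeping counts with an unbleached adjacent section, and reduce the time if they are lower.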